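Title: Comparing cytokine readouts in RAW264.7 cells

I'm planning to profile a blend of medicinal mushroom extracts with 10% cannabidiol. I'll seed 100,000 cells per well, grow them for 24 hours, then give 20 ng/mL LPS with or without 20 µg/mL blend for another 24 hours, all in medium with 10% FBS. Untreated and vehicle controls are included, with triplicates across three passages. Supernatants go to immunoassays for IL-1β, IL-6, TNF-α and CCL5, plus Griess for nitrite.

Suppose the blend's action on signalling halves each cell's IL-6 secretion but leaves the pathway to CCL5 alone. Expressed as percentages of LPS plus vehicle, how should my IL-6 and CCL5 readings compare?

Imagine we finish with both cytokines down, although the untreated and vehicle wells behaved perfectly. Working backwards, each reading reflects secretion per cell multiplied by the number of working cells, and neither control shows whether the blend killed any. Losing 30% early would give us roughly 35% for IL-6 and 70% for CCL5, which would resemble broad suppression.

How likely is that? We have 2 µg/mL cannabidiol, about 6.4 µM, and much of it will bind protein in 10% serum. Toxicity generally needs higher concentrations or low serum. The remaining 18 µg/mL of mushroom extract is also a modest dose, so substantial cell loss is unlikely.

We could also be misled at the plate reader, because LPS-stimulated RAW264.7 cells make plenty of both cytokines and a saturated assay flattens differences. However, that would show up against the standards, and ordinary dilution handles it.

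So we should read IL-6 at about 50% and CCL5 at about 100% of LPS plus vehicle. The blend is present from the start of stimulation, so halving secretion halves what accumulates, and the preserved CCL5 would itself argue against general toxicity.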